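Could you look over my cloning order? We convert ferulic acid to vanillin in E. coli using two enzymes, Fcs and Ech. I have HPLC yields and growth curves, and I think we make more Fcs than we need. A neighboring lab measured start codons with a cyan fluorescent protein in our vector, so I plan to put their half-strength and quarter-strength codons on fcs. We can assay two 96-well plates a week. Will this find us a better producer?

Change the order to primers carrying NNN at the fcs start. Those fractions describe the cyan protein. On fcs, even common starts could be severalfold off or reversed, despite the shared vector.

1. Check for nearby in-frame starts that could mask your edits.
2. Build the pool and confirm an even base mixture by sequencing.
3. Fill both plates with clones and parent controls, and choose by vanillin yield and growth, however unusual the codon.
4. Sequence the leaders, remake them and repeat the assay. Measure Fcs protein before attributing any gain to lower expression.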